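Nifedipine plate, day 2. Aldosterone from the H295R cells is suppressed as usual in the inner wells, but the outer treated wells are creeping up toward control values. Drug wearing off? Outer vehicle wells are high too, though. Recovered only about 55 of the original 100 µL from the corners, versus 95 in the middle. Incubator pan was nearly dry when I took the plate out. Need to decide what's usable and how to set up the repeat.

This looks like evaporation rather than the drug wearing off. Going from 100 to 55 µL concentrates aldosterone about 1.8-fold, and the high outer vehicle wells and dry pan both fit.

I can use the inner wells against inner vehicle controls, provided enough replicates remain. I'll exclude the whole outer ring regardless of treatment, and check volumes in the next ring. As a quick test, concentration times recovered volume should bring the outer values back toward the inner ones. That won't rescue those wells, because the cells also saw concentrated salts and drug, and raised potassium itself stimulates aldosterone.

For the repeat:

1. I'll refill the pan with sterile water, let the humidity recover overnight and add a weekly check.
2. Cells go in the inner 60 wells only, with 200 µL of sterile PBS around the edge and treatments spread across positions.
3. I'll keep the plate away from the door and fan, and prepare nifedipine fresh, protected from light.
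4. At harvest I'll record volumes and check viability, excluding wells that have lost more than about 10%.

If losses persist, I'll use a vented, humidified box inside the incubator. Only if suppression fades with volumes intact will I try replacing medium and drug at 24 hours, treating vehicle wells the same way.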